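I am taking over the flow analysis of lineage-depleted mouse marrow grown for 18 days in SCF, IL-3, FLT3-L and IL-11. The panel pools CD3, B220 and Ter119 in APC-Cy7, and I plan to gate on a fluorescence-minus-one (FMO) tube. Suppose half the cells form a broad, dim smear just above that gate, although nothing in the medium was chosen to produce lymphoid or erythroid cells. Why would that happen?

First I need a tube with the pool replaced by controls matched for isotype, fluorochrome and concentration, keeping everything else identical. Mast cells accumulate in these cultures and can bind antibodies nonspecifically, making just this kind of smear. Their granules or Fc receptors might be responsible, but that is unsettled. My FMO lacks the pooled antibodies, so it cannot show their binding. Wherever the isotype tube stains higher, I will gate above its dim population, check that fresh marrow positives still clear the boundary, and count only cells beyond it as positive.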